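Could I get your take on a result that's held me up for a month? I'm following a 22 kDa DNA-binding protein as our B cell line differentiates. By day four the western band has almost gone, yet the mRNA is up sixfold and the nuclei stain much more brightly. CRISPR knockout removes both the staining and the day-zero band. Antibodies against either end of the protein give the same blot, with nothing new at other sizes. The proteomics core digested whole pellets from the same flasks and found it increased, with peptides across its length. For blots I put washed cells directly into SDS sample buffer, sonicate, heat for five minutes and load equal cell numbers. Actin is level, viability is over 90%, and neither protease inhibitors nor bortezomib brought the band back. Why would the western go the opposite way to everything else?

My best bet is incomplete extraction. Even SDS sample buffer can underrecover a protein while actin stays level, and staining and whole-pellet digestion bypass that step. Tighter chromatin binding by day four could explain it, although that is a guess.

Lyse equal pellets from both days in sample buffer with and without 300 mM NaCl (KCl precipitates SDS), sonicating and heating identically. Salt may not help every protein, but if it restores a band that the knockout lacks, use it for every time point.

Also consider masking by immunoglobulin light chain. If the cells are becoming antibody secretors, they will be full of it by day four, and it runs at about 23 to 25 kDa. An abundant protein can crowd a comigrating one off the membrane and block access for both antibodies.

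On the same gel, run day-zero lysate, day-four lysate and a mixture containing the full amount of each. Include a twofold dilution series of day four, and check the Ponceau stain for a heavy band near 25 kDa.

1. If the mixture loses the band, masking is very likely, especially if the day-four signal holds or improves on dilution. A kappa or lambda blot will confirm the overlap. Isolate nuclei from every time point, washing with about 0.1% NP-40 to release light chain from the ER, then lyse in sample buffer and normalize to histone H3. A longer run on a 15% gel may also separate them. Omitting reductant moves assembled immunoglobulin up the gel, although free light chain remains.

2. If the mixture keeps the band and salt changes nothing, your protein may be entering an SDS-resistant or crosslinked complex that stays in the well but still yields peptides. Transfer with the stacking gel attached, and avoid spinning out insoluble material. Try Benzonase before adding SDS, then extract with 8 M urea and fresh DTT without boiling.

3. If the wells are clean too, heterogeneous modification such as poly(ADP-ribosyl)ation could be spreading it into an undetectable smear. A denaturing dot blot against knockout lysate should then show the increase.

If the blot remains difficult, ask the core for targeted quantification, or to analyze gel slices to locate the protein. Your other evidence already makes a good case that it rises.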